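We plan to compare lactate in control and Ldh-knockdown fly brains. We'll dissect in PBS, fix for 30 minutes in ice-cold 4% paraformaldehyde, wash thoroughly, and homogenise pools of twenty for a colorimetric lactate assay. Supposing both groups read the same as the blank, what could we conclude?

Best answer: Harsh processing sometimes leaves more signal than expected. Alkaline bacterial extracts can give good sequencing libraries, for unknown reasons, although alkali separates the paired DNA strands required. But something that the detector reads has to remain.

With Laconic, that something is a protein held in the tissue. Your fixation would leave its resting genotype differences readable, including the raised γ-lobe YFP/CFP after Ldh knockdown.

Your assay, however, needs free lactate, which escapes from fixed cells during washing. Nothing retained stands in for it.

So the obvious reading is right: you would have washed away the analyte and learned nothing about genotype. Snap-freeze fresh brains, extract them cold, deproteinise, and assay against lactate standards as usual.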